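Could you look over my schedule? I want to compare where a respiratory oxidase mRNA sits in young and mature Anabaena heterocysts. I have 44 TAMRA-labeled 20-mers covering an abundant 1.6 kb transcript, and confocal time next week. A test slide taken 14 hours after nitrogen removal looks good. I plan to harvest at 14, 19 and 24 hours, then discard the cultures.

Keep the cultures through 48 hours, even if the 24-hour heterocysts are blank. Labeling can vanish at about one day and return in mature cells by two, probably as the fresh envelope becomes leakier. Your schedule risks missing mature cells entirely.

Add harvests at 32, 40 and 48 hours. The timing rests on one strain and protocol, and the start of recovery is unknown.

After formaldehyde fixation, use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and one more hour at room temperature. Hybridize, excite at 561 nm, and record TAMRA at 565–580 nm and pigments at 660–700 nm.

Assign stages without looking at TAMRA. A pigment-poor cell with a thick brightfield envelope is mature, so don't call it a new proheterocyst just because it labels. Report the labeled fraction by stage and time, using stage-matched unprobed heterocysts as background.

Check blank samples with a ribosomal RNA probe and an independent transcript assay. Restrict localization claims to cells that label, since these may be an aging subset.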